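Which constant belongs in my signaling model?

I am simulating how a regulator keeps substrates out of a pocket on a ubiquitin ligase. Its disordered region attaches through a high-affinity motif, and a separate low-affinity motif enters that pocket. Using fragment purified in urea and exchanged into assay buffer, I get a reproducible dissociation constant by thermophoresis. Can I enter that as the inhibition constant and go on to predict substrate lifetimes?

Not yet, because your number measures attachment, while the model needs pocket occupancy. Even seemingly disordered fragments can rely on local structure to seat both motifs, and removing urea may not recover it. Overall affinity could then slip modestly while pocket blocking collapses.

Prepare fresh fragment cold, never exposing it to denaturant. Titrate it against a pocket-specific fluorescent probe of measured Kd, and put the fitted competition constant into your model. This effect has limited documentation, so compare both preparations. Simple loss of active protein would weaken affinity and competition about equally.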